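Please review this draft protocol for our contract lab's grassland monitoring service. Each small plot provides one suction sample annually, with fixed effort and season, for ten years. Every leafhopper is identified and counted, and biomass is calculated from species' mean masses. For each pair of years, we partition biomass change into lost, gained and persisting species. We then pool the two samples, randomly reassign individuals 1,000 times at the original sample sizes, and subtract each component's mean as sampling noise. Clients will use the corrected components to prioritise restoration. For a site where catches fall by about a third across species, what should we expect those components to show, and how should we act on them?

Consider a plot yielding 300 leafhoppers in one year and 200 in another, with unchanged species proportions and an illustrative mean mass of 2 mg. Biomass falls from 600 to 400 mg. The raw partition assigns most of that 200 mg loss to persisting species, and some to rare species missing from the smaller catch.

Fixed effort and season make the catches broadly comparable, although weather and sward height can affect suction efficiency. Species' mean masses conceal changes in body size, but do not hide a fall in numbers. A thousand randomisations are ample for estimating a mean. The remaining issue is what that mean contains.

Every reassignment puts 300 individuals in the first year and 200 in the second. The expected biomasses are therefore still 600 and 400 mg, and the null components sum to a loss of 200 mg. Subtracting them leaves a total of zero. The same holds for each component, because a proportional decline is just what random reassignment at those sizes simulates. With effort fixed, however, the number caught is itself the measurement of abundance. The correction removes that signal along with the noise, leaving only departures due to changed composition.

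A site losing a third of its leafhoppers across species should thus show corrected lost, gained and persisting components all near zero, apart from sampling scatter. Clients would risk reading a broad decline as stability, and ranking the site below one with harmless turnover.

The protocol should not be issued with these corrected components as the basis for prioritisation. Restoration priority should rest on the uncorrected biomass change and its partition, judged across the ten-year series because a single pair of samples is noisy. The randomisation can remain as a separately labelled test of compositional change. A sustained fall of a third warrants attention even when every corrected component is zero.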